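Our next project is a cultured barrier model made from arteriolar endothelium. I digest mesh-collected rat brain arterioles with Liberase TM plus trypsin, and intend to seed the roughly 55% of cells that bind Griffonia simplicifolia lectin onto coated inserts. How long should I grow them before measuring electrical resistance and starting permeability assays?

Those cells are probably smooth muscle, which will not form an endothelial barrier however long you wait. The lectin recognises endothelium in mouse brain, yet in your type of rat digest it binds muscle and spares CD31-positive cells. Other groups' experience varies, so test a sample with lectin-FITC and anti-CD31-PE, expecting the labels on different cells. Seed live CD31-positive, CD11b-negative cells instead, allowing for about half your expected yield or less. Once they are confluent, measure resistance daily and begin assays when it plateaus well above that of blank inserts.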